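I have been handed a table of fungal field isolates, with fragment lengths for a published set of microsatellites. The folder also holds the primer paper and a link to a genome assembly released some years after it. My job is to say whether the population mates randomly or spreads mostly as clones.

My instinct is to import each column as a locus, but the primers predate the genome, so I should check positions. In *Lecanosticta acicola*, MD11 falls inside MD1 and MD6 overlaps MD10, reducing ten markers to eight independent loci at best. Pairs like those stay together during sex, while permutations separate them. I could mistake the resulting rise in r̄d, the standardized index of association, for clonality. Neither clone correction nor extra isolates would rescue me.

So I'll align the primers to the assembly first and group anything nested, overlapping or adjacent, remembering that separate contigs don't guarantee independence. From each group I'll keep the most dependable marker, breaking ties by missing data and then diversity.

Only then can I define genotypes, check that their accumulation curve plateaus, and collapse clones. I'll run poppr's `ia` with 999 permutations before and after collapsing, and lead with the corrected result. Swapping in the discarded markers shouldn't change my answer.

If association persists, mixed lineages could still explain it, so I'll test within lineages where I have enough isolates.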